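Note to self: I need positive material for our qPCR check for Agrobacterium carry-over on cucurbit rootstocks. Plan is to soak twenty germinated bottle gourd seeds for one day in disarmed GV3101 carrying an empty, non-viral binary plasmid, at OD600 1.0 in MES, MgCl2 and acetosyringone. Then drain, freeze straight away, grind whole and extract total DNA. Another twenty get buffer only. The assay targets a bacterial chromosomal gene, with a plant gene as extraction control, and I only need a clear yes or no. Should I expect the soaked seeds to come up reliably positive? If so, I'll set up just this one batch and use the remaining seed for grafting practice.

A suspension at OD600 1.0 holds several hundred million to a billion Agrobacterium cells per millilitre. If a drained seed retains only ten microlitres on its coat and radicle, it carries millions of copies of the chromosomal target. Even with poor recovery and only a hundredth of the extract in the reaction, that leaves hundreds to thousands of copies, well within the reach of a working qPCR.

A positive could come entirely from bacteria sitting on the surface, or from dead cells, with no infection or T-DNA transfer at all. That would matter if you were measuring transformation, but a carry-over assay needs bacterial DNA in a plant background, and either source supplies it. The signal could also come from related bacteria already on the seed, or from contamination during grinding. Your twenty buffer-only seeds would reveal either problem if it were widespread enough to mislead you.

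For the soaked seeds to come up negative, the target would have to be lost, left unextracted or prevented from amplifying. There is no wash, surface sterilisation or growing-on period in which to lose it, and freezing preserves it. Bottle gourd might be a poor host, and the bacteria may barely divide in MES and magnesium chloride, but the inoculum is sufficient without any growth. Loss of the binary plasmid would not affect a chromosomal assay. Agrobacterium is Gram-negative and lyses readily in ordinary plant DNA extractions, and grinding whole seeds keeps the coat and its adhering cells in the sample. Oil and polysaccharides from the seed can inhibit PCR, but inhibition severe enough to erase this much target should also show in the plant gene, so you would recognise a failed extract. Modest differences in loading between seeds will shift Cq values without changing a yes or no.

You should expect the soaked seeds to be reliably positive. Set up the one batch as planned and use the remaining seed for grafting practice.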